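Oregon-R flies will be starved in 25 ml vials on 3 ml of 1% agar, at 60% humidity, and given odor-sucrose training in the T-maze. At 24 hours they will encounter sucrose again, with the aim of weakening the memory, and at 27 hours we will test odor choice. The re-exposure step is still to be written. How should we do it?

The missing step has to specify a place as well as a reward. The circumstances of a second encounter can govern whether an earlier lesson survives it, so they shouldn't be left to the operator.

Most operators would reuse the maze's sugar tubes, where sucrose three hours after training causes no detectable loss, and your day-old memory might well look resistant too. Housing-type vials work, unless a novel odor comes with the sugar. Why is unknown, although mere difference from training is ruled out because vial-trained flies respond too. Please insert these steps:

1. Line agar vials matching the housing with dried-sucrose paper, and control vials with plain paper.
2. Add no odor, and keep the vials away from odorant stocks.
3. At 24 hours, tip both groups in for five minutes, in parallel.
4. Return them to sugar-free agar until the 27-hour test.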